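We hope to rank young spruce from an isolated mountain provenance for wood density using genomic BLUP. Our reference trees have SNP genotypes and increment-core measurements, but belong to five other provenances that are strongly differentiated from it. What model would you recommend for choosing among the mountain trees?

Begin with only an intercept fixed. In unseen, strongly differentiated switchgrass populations, a population factor typically lowers within-population accuracy by about 0.05, and fixed principal components occasionally lower it by 0.4, unnoticed by random cross-validation. That is established for switchgrass, with outcomes varying between labs, so spruce needs its own check.

Set aside each reference provenance in turn, predict it under all three models, and compare correlations with density inside it, watching the worst loss. Choose your trees with the intercept-only model unless structure terms reliably do better.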